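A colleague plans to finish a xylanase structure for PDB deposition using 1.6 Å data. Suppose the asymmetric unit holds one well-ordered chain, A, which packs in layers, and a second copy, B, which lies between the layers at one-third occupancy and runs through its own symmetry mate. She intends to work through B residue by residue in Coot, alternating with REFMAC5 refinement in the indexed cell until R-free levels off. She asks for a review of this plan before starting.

The plan suits chain A. For B, it means tracing density at a third of normal strength with the mate's density lying on top, which invites slow progress and mistakes. I recommend rebuilding in a temporary tripled cell, where the job can be much easier.

The overlap most likely reflects molecules placed at random in a sparsely filled layer. Twinning, a wrong space group and overlooked superlattice spots are less likely explanations, but she should eliminate them first by examining intensity statistics, symmetry and images. One workable procedure follows.

1. Triple an axis along which the molecules can pack without clashes, for example a. Retain the space group if its operators remain valid.
2. Add copies of A shifted by one and two original a translations. Include B once, and give all four chains full occupancy.
3. Reindex each reflection as (3h, k, l), making the data one-third complete. Assign free-R flags to all reflections, including unmeasured ones, while keeping the existing assignments. This makes REFMAC5 fill the gaps with values calculated from the model, which separates B's density from its mate's.
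4. In every round, correct B and one A chain, regenerate the shifted copies, and refine with noncrystallographic symmetry restraints.
5. Check geometry and rotamers thoroughly. Difference peaks still recur at the original cell spacing, so use chemistry and contacts to decide which copy owns each one.
6. Return to the measured cell and delete the duplicates. Leave A fully occupied, set B and its solvent to 0.33, and refine once against the original data.

She should remember that two-thirds of the supercell map terms come from her own model, so the clearer picture contains no new experimental information. Unbuilt stretches may look faint and still be traceable. She should deposit the collapsed model once its R-free and difference density are satisfactory in the measured cell.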